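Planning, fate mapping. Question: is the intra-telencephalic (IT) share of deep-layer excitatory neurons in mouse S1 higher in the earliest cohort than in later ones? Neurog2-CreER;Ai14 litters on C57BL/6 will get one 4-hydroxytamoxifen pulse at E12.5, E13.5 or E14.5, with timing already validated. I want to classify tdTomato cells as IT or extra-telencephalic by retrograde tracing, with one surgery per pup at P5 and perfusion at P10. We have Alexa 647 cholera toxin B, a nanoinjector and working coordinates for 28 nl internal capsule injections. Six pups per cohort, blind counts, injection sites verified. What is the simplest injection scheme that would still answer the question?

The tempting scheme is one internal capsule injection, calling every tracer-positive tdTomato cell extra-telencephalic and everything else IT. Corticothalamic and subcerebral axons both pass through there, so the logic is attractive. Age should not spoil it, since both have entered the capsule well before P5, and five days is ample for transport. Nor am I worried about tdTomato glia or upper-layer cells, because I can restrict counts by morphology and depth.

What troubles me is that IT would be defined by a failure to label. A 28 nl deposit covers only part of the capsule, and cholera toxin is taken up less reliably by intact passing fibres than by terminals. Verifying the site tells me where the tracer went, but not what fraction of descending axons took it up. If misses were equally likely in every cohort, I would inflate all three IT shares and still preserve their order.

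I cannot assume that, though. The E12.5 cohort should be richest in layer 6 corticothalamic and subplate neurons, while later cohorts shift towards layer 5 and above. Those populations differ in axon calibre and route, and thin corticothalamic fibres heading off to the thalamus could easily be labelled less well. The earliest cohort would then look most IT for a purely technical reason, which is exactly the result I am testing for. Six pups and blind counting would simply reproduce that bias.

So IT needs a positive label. Where would one injection reach the most IT axons? A cortical deposit catches only those arriving at that spot, whereas every crossing axon passes through the corpus callosum. Whether enough IT cells cross is beyond deduction. The limited experimental evidence in pups suggests that at P5 they broadly do, many only transiently, and that descending neurons almost never do, although completeness in deep layers is less certain.

I will skip the capsule and saturate the callosal tract with 0.5% Alexa 647 toxin, about 460 nl at each of two sites, after piloting the coordinates. At P10 I will compare the labelled fraction of deep tdTomato neurons in the opposite S1 across cohorts, accepting only brains with most upper-layer neurons filled and reporting negative cells separately.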